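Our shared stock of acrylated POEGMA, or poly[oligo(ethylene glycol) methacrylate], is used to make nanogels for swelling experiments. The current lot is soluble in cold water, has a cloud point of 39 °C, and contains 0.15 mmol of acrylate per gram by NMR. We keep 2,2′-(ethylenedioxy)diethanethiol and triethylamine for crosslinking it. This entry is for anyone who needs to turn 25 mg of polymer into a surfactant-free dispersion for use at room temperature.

The essential requirement is that polymer, dithiol and amine enter hot water together from tetrahydrofuran (THF). Do not substitute a heated aqueous solution, which can give particles of the right size that fall apart when cooled.

1. Calculate the dithiol as 0.5 × polymer mass × acrylate content, because each molecule supplies two thiols. For this lot, 25 mg needs 1.9 µmol, or 0.34 mg. Repeat the NMR for each new lot.
2. Bring 150 mL of deionized water to 70 °C so that the chains will collapse on arrival. Avoid saline, which can make the particles several times larger.
3. Dissolve the polymer in 50 mL of THF. Add 0.34 mL of dithiol stock (1 mg/mL in THF), then a catalytic amount of triethylamine. Premixing is thought to trap both reagents inside the forming particles, and dithiol added later cannot be counted on to get in.
4. Start dripping the mixture into the water straight away, stirring hard. Delay allows premature reaction. Use a vented vessel in the hood, since THF boils at 66 °C.
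5. Leave the batch at 70 °C for two hours to crosslink. The THF takes roughly an hour to evaporate.
6. Record size and intensity by dynamic light scattering while hot, at 20 °C, and hot again. Accept reversible swelling, because only joined chains stay together in the cold.
7. If scattering falls to near background, recheck the acrylate content and vary the dithiol and amine amounts. Judge each attempt by whether it survives cooling.
8. Request cryogenic electron microscopy when morphology matters, since light scattering can report a cluster as one particle.

This recipe rests on one lightly acrylated copolymer with hydrophobic spacers, and the trapping explanation is unconfirmed. Step 6 is therefore required for every batch.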